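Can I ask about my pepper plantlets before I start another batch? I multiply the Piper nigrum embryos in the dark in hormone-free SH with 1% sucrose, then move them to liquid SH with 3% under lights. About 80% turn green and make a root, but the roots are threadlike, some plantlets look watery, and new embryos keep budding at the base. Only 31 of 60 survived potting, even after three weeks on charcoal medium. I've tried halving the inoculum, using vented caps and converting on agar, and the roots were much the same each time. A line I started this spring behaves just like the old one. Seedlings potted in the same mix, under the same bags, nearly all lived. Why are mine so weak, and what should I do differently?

My best bet is the sucrose at conversion. On 3% sucrose, pepper embryos tend to keep budding and make watery, thin-rooted plantlets. Glucose curbs budding and gives thick taproots that establish better. Your comparisons argue against crowding, ventilation, line age and potting conditions.

Keep multiplying on 1% sucrose, but convert elongated embryos in liquid SH with 30 g/L glucose replacing all the sucrose, renewed after 15 days. Pot thick-rooted plantlets directly at about 30 days. Varieties may differ, so first run three flasks per sugar and compare root thickness and survival.

If that fails, they may be germinating before they have matured. Give them three to four weeks in darkness on SH agar with 6% sucrose, with or without 1 mg/L filter-sterilised ABA. Sugar builds reserves, while ABA restrains budding and premature germination. Convert firm, opaque embryos without ABA. You could also try a week of slow drying on sterile filter paper before conversion.

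For existing plantlets, remove the basal embryos, try two weeks on 0.5 mg/L IBA, and pot once sturdy roots form.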